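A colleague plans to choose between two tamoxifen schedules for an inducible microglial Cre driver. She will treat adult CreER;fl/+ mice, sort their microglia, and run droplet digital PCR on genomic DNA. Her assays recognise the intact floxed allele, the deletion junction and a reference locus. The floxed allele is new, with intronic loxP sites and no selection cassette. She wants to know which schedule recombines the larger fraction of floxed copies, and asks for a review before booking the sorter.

A new floxed line raises the question of whether the allele works before recombination. One Lhx5 allele of this design causes null-like brain defects without Cre. Anyone attributing a phenotype to deletion in a particular lineage should therefore check protein and phenotype in Cre-negative fl/fl littermates.

Her measurement, however, is a count of DNA molecules in heterozygous mice. An intact copy counts as intact however much protein it supplies, and she is assigning no defect to microglia. The ordinary procedure answers her question.

1. Allocate mice to the two schedules, balancing age, sex and litter. Include vehicle-treated CreER;fl/+ mice to measure recombination without tamoxifen.

2. Collect brains at the same interval after the last dose, allowing time for recombination to finish.

3. Sort microglia with identical gates, and reanalyse a portion for purity. Contaminating cells contribute intact copies and lower the apparent efficiency.

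4. Extract genomic DNA and dilute it into the instrument's working range. Run a no-template well, wild-type DNA and known intact and deleted samples to confirm that each assay detects only its intended target.

5. Obtain Poisson-corrected concentrations of deleted copies, D, and intact floxed copies, F. The recombined fraction is D / (D + F). The wild-type allele stays out of the denominator because it cannot recombine.

6. Check the total against the reference. With one engineered copy per cell and a two-copy reference, D + F should be about half the reference concentration. Investigate and repeat samples that depart clearly from this.

7. Calculate one fraction per mouse, and compare schedules with the mouse as the unit of replication.

The plan needs no homozygous animals or protein stains. She should book the sorter and adopt the schedule with the higher recombined fraction, taking the gentler one if they are comparable.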